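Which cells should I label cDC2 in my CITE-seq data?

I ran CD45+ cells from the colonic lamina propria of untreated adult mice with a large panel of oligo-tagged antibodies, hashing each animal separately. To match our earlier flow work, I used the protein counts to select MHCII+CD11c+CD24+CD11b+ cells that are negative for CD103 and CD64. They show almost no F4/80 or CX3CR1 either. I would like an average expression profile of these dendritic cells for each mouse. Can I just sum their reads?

Best answer: Split that selection first. Antibody tags inherit the blind spot of the flow gates you copied. Mouse colon has atypical macrophages that carry MHCII, CD11c, CD24 and CD11b while lacking CD64, F4/80, CX3CR1 and even CD88. They are rich in Il6, so summing now could credit dendritic cells (DCs) with macrophage transcripts.

Find the CD14 and CD26 tags in your panel and plot one against the other. Your CD103+ DCs show where CD14−CD26+ lies, and your ordinary macrophages show where CD14+CD26− lies. Then assign three labels:

- CD14−CD26+ cells are conventional DCs.
- CD14+CD26+ cells are colon-specific DCs.
- CD14+CD26− cells are atypical macrophages.

Sum reads for each label within each animal, and combine only the first two for an overall DC profile. Expect the CD14+ groups together to approach a third of the selection. Filtering on CD14 alone would delete genuine Th17-inducing DCs.

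If either tag is missing, call the selection "CD64−CD103−CD11b+ mononuclear phagocytes" and stain more mice. These identities still await precursor tracing and full profiling, so check them against your transcriptomes.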